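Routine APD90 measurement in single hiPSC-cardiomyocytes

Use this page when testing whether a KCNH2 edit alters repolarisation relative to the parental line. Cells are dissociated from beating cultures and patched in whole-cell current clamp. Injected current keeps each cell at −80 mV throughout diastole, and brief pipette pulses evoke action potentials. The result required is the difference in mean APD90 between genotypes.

Stimulation can mask differences in freely beating cells, probably by pre-empting their diastolic drift. Here diastolic voltage is fixed, so the standard paced comparison applies.

1. Deliver 3 ms pulses at 1 Hz and 1.2–1.3 times threshold, so both genotypes share one rate.
2. Confirm that every pulse captures, because missed beats change cycle length.
3. Wait about a minute, because duration adapts gradually.
4. Average at least ten consecutive stable beats to reduce noise.
5. Compare APD90 and report the holding voltage, since the result applies to that condition.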